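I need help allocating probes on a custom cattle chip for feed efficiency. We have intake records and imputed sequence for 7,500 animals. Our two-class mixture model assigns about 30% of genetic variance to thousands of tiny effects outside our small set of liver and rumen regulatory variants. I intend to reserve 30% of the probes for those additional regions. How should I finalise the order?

Ordering now could spend probes on mere proxies for your regulatory variants. BayesRC-type models can leak signal to linked outside markers, sometimes very little and sometimes around a third of the variance, even when the annotation is complete.

First simulate intake on your genotypes, matching heritability, animal numbers and class sizes. Begin with exclusively regulatory causes, move increasing shares outside, and refit replicates. Keep every scenario resembling your counts and variance split. If the exclusively regulatory one survives, your output cannot justify that allocation, though outside loci remain possible. If leakage is slight, outside coverage deserves probes.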